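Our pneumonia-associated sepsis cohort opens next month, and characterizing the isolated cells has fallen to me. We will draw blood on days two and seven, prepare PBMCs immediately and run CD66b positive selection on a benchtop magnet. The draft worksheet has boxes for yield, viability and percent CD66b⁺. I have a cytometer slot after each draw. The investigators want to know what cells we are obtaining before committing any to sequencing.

The worksheet needs a CD14 measurement above all. In sepsis, these beads can retain CD66b-low CD14⁺CD15⁻ monocytic cells as well as CD66b-high CD14⁻CD15⁺ granulocytic cells. The former resemble M-MDSCs if HLA-DR is low, and the latter resemble PMN-MDSCs. Percent CD66b⁺ adds them together, so even a superb value would not show that I have only low-density granulocytes.

At every draw, I will save aliquots from before and after the magnet and stain for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. I will gate live singlets with enough room in scatter for monocytes, then put CD66b and CD14 on the axes. Fluorescence-minus-one tubes will define positivity, and the clusters themselves will define low versus high. CD15 is only corroboration, since it can discriminate badly in sepsis. Both percentages go on the worksheet.

Where the investigators need granulocytes specifically, I will sort CD66b-high CD14⁻ cells, or deplete CD14⁺ cells ahead of selection and stain again. Anything left mixed will be named "CD66b⁺ cells enriched from PBMCs," followed by its two percentages. If a stain is missed, I will note that both types may be present. Calling them simply MDSCs must wait for a T-cell suppression assay, and testing a mixture would not tell me which subset acted.

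For sequencing, a minority can matter because monocytes generally contain more RNA than mature neutrophils. With monocytic fraction f and relative per-cell yield r, their RNA contribution is fr/(fr + 1 − f). Supposing f were 0.2 and r were 4, that would be half. I will compare VCAN and CSF1R expression with f and ask whether differences between days persist after adjusting for it.

The supporting evidence is narrow, leaving frequency and mechanism unsettled. I will image some double-positive cells to look for monocyte–neutrophil aggregates, and I won't presume the same mixture in healthy controls, other illnesses or pellet granulocytes.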